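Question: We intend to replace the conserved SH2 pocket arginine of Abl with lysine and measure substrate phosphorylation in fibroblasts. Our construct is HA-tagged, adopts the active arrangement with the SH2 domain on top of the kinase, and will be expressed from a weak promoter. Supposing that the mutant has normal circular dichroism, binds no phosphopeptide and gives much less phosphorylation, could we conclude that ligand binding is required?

Best answer: You would be inferring one function's importance from a single alteration in a part that performs two. Because such functions rest on common structure, both can be impaired, and the combined defect gets booked to whichever you had in mind. There is a similar problem in Zymomonas bacteria. Deleting ATP synthase's catalytic part also weakens other ways of making ATP, for unexplained reasons, so the mutant can exaggerate what the synthase contributes.

In Abl, the untested function is the SH2 domain's activating contact with the kinase. Any harm to it would make binding seem more essential than it is, and circular dichroism cannot see so local a change.

In the related kinase Fes, a pocket arginine-to-methionine mutant remains folded but shows perturbed interface residues without ligand. For your kinase and substitution, that is only grounds for suspicion. Check by recording ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant SH2 domains at identical pH, salt, temperature and concentration. Map the differences onto the active interface, since autoinhibited Abl uses a different contact. Changes restricted to the pocket would support your interpretation. If they spread to the interface, report that activity needs an intact pocket, and leave the requirement for binding open.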